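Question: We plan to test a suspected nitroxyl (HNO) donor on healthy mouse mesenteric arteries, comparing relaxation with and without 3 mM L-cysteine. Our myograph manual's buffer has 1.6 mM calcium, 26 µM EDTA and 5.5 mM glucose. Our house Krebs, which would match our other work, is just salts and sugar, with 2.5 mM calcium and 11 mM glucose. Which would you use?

Best answer: You are identifying a reactive molecule by whether a scavenger removes its effect, which makes the solution's minor chemistry part of the test. If contaminants convert that molecule into something active that the scavenger misses, the response survives and you conclude that the molecule was never there.

Salts and water carry traces of metal, and only one of your recipes binds them. In healthy rat mesenteric arteries without a chelator, 3 mM cysteine added minutes earlier can leave the response to Angeli's salt, a known HNO donor, essentially unchanged. EDTA restores inhibition. The likely, unproven explanation is that copper oxidises HNO to nitric oxide. For mouse vessels this is only a suspicion, but the house recipe could cost you a true positive.

Use the manual's buffer throughout, and check it by running Angeli's salt beside your compound, each with and without cysteine added five minutes beforehand. Repeat that control in any disease group you add, because one group can pass while another fails in identical buffer.

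Record full curves, counting either reduced potency or reduced maximal relaxation as inhibition. Inhibition of both agents supports HNO without proving it. Inhibition of Angeli's salt alone argues against extracellular HNO. If neither is inhibited, the assay has failed.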